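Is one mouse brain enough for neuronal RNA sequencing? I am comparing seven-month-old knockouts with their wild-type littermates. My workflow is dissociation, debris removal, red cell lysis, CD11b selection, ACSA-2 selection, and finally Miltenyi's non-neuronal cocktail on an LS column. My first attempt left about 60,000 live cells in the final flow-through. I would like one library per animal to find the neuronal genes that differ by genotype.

It can be, but find out how neuronal those 60,000 cells are first. Some labs get at least 90% purity from that cocktail, while others retain substantial endothelium or oligodendrocytes. Neither of your glial selections targets vessels, and uneven carryover between genotypes will resemble differential expression.

Use RT-qPCR to check neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5) and oligodendrocytes (Olig2). A clean result means you can keep your workflow. Should endothelium show up, follow the 5-minute cocktail incubation with 20 µL of anti-biotin beads plus 10 µL of CD31 MicroBeads, with no wash between. Allow 12 minutes at 2–8°C before loading. Should oligodendrocytes show up, try taking out O4-positive cells before the cocktail.

The CD31 fix has little formal evidence behind it, so test it on half a preparation. A two-cycle increase in Ct(Cldn5) − Ct(Map2) would mean roughly fourfold less relative endothelial signal.

Your count is plausible, though toward the low end. Quantify the RNA after cleanup, and use one low-input protocol for both genotypes if you cannot reach about 100 ng.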